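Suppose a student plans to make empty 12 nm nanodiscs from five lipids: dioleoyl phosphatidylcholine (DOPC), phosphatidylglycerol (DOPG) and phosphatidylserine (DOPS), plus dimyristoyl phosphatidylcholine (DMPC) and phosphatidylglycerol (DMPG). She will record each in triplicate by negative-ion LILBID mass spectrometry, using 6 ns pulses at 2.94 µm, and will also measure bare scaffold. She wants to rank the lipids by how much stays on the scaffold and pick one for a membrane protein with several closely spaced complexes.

A hasty ranking would put the anionic lipids down as the stickiest and discard DMPG, the best candidate here.

**1. What ranking should she expect?**

Judged by peak width, DOPC, DOPG and DOPS each leave about 20 lipids per scaffold monomer. PC hardly changes on moving to dimyristoyl chains, but DMPG leaves only about half as many as DMPC. Headgroup and chains must therefore be chosen together. The smart money is on extra length or unsaturation helping PG stay put. One hunch is that the scaffold mostly grips tails, though that would not account for the gap between DMPG and DMPC. Another is that negative scaffold ions drop anionic lipids unless longer chains restrain them.

**2. How should she obtain comparable counts?**

She should confirm by size exclusion that each preparation is homogeneous, then use 30–50 µM discs in 50 mM ammonium acetate, pH 6.8. She raises the laser energy until scaffold monomers appear with resolved lipid adducts and leaves it there for every sample. As a guide, dipalmitoyl PC discs withstand 10 mJ with these pulses and come apart at 23 mJ. Scaffold trimers or tetramers point to poor assembly.

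After converting to a mass scale, she measures full widths at half maximum and calculates N = (width of lipid-bearing monomer − width of bare scaffold) / lipid mass, using each lipid's own mass. N reflects the spread of attached lipids. For a mean, she also needs the centroid shift.

**3. Which discs should receive her protein?**

DMPG is the first choice, and it narrows peaks with proteorhodopsin on board as well, although the numerical counts apply only to empty discs. An 8 nm disc sheds a few more lipids if her protein fits. Almost coincident masses may still require isotope labeling or a different scaffold mass. Because lipid can change assembly, she should confirm activity and oligomeric state, then go ahead in DMPG unless the protein proves to need PC.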